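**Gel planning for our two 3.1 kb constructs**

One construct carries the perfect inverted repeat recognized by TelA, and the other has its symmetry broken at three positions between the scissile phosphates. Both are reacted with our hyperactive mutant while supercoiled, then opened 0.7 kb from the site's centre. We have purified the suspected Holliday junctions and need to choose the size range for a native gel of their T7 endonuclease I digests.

1. Keep 0.7 and 2.4 kb on the gel. These lone arms should dominate for the perfect repeat, whose junctions behave as if cut through all four strands even under gentle conditions.
2. Cover 1.4, 3.1 and 4.8 kb too, but do not require them. These conventional two-arm products may be faint.
3. Accept either pattern from the altered construct, because its asymmetry does not reliably keep arms paired.
4. Digest both identically, beside nuclease-free controls. Evidence is sparse and the variability is unexplained, so our mutant needs its own check.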